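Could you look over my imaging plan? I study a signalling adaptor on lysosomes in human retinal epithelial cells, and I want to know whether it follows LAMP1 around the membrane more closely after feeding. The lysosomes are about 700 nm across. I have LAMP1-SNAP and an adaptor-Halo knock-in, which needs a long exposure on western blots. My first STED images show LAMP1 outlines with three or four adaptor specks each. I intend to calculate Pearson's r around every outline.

I would rebuild the line with LAMP1-Halo and adaptor-GFP. Your specks support a lysosomal location, but only some adaptor molecules carry dye, and STED collects few photons from each resolved spot. Their profile is largely chance, which pulls r towards zero. Feeding could then raise r merely by recruiting more adaptor.

1. Label LAMP1-Halo with silicon rhodamine and image it by STED. Halo usually labels more densely than SNAP, so it belongs on the protein that defines the outline.
2. Record GFP confocally, interleaved with STED, and check registration.
3. Trace each lysosome in STED, sample both channels along that contour, and calculate r.
4. Compare the values with those from circularly shifted profiles, and report them alongside adaptor intensity for lysosomes of similar size.

Keep your present line to confirm location. The case for GFP comes from observed signal quality, with no measured bias behind it, so first check for reproducible profiles in your dimmest condition. Your answer will describe co-distribution at roughly 250 nm resolution.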